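Dear colleague,

Feeding cells labelled fatty acid is meant to reveal how well ACAT, the enzyme that joins it to cholesterol, has recovered from an inhibitor. But the inhibitor also leaves a backlog of cholesterol beside the enzyme, so labelling surges after washout and flatters the recovery. I mention it because every assay relies on ingredients that we assume our treatment has left alone.

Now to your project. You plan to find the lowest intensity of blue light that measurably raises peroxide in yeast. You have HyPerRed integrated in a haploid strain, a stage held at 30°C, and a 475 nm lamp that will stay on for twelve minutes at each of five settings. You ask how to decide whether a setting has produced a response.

Your treatment, too, touches an ingredient of the assay, and so it can shift the reading independently of the biology. Your lamp is the inhibitor of this story, and your pool of working sensor is the cholesterol. This pool shrinks, though, because blue light bleaches HyPerRed. Near sunlight intensity, fluorescence stays level for about two minutes and then drops, faster as the lamp gets brighter, while peroxide is rising. If you wait for brightening, you may reject your most effective settings.

The enzymologist can flood an extract with cholesterol, but you cannot top up your sensor, so you must measure its loss. Run the peroxide-insensitive C199S variant at all five settings with identical imaging. Normalize every cell to its own baseline, and call a response where sensor cells fade significantly less than control cells. To show its size, divide each sensor value by the C199S mean for that setting and moment.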